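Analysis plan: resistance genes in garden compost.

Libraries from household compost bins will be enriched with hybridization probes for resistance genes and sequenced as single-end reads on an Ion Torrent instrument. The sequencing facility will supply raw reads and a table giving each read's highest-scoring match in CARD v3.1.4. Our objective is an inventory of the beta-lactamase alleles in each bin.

The facility's labels will be treated as provisional. Enrichment adds depth, but no amount of depth separates references over a stretch where they are identical. CARD can hold pieces of one allele under other names, as v3.1.4 does with OXA-33 and OXA-140, both exact portions of OXA-4. An inventory copied from the table could therefore list one gene repeatedly.

We will first compare each matched reference with all members of its family. Entries fully contained in a longer allele will be pooled under that allele, or under a set of candidates when several contain them. Neither a low hit count nor a relative's prominence in the literature will override this assignment.

Next, we will rerun the search keeping equal best scores and calculate tied reads divided by all reads matching the family. Each library will be assembled, and predicted genes will be compared with full-length references. Remapped reads must support the bases that distinguish the allele, bearing in mind that capture can make coverage uneven.

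The inventory will give family, supported allele and pooled labels. Incomplete genes will receive a family name and a probable allele only.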